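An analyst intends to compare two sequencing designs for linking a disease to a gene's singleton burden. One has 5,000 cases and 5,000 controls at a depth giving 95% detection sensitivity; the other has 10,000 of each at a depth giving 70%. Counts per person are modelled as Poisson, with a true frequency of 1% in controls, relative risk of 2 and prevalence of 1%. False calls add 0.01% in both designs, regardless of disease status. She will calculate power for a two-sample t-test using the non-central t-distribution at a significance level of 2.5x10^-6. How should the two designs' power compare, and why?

With a rare disease and a relative risk of 2, the true singleton frequency in cases is about 2%. Allowing for sensitivity and false calls, the smaller design observes means of about 0.0191 in cases and 0.0096 in controls. The larger observes 0.0141 and 0.0071.

Poisson variance equals the mean, so the non-centrality parameters are approximately 0.0095/√(0.0287/5,000) = 4.0 and 0.0070/√(0.0212/10,000) = 4.8. The two-sided critical value is about 4.71.

Does a t-test suit counts that are mostly zero? What matters is the distribution of the difference in means. The expected totals are about 96 versus 48 singletons in one design and 141 versus 71 in the other, and equal group sizes cancel skew under the null. The approximation might shift power by a few percentage points, far too little to change the ranking.

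Doubling the sample outweighs the lost sensitivity, yielding about 47% more detected singletons, while false calls are negligible. The larger, shallower design therefore wins, with roughly 54% power against 23%.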